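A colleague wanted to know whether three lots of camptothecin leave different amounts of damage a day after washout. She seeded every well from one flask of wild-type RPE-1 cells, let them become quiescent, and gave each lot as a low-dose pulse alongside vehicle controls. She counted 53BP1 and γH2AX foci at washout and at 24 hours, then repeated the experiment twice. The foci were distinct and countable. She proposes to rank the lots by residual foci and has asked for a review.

Her approach is sound. Ranking by foci becomes unsafe when different genotypes are compared, because one mutant may lose both markers while its breaks persist and another may keep them. Such a comparison needs a physical break assay on every line. Here, all the wells contain the same wild-type cells and receive the same compound, so the machinery that marks breaks is shared throughout. There is no genotype difference to distort the order, and neutral comets might not even detect damage at her low dose.

She should finish the analysis as planned.

1. Code the images so that the scorer cannot identify the lots, and use the same detection settings throughout each experiment.
2. Record apoptotic-looking and uniformly bright nuclei separately. Check that cell loss is similar among lots, since losing the most damaged cells would lower the count.
3. For each marker, time and experiment, subtract the vehicle mean foci per nucleus from the treated mean.
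4. Rank the lots by that excess at 24 hours. Show the excess at washout too, because a weak lot should cause less damage from the outset.
5. Divide the 24-hour excess by the washout excess to give the fraction of foci remaining.
6. Use the three independent experiments as the replicates, show their spread, and leave lots tied when they cannot be distinguished.

The report should describe the decline as foci clearance, which is what she measured. Her question does not require proof that every break was rejoined, so the counts in hand are enough to compare the lots.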